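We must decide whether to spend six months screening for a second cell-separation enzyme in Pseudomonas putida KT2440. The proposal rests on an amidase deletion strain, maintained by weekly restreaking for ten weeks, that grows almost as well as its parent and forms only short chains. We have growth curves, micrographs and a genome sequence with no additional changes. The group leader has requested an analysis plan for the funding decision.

The case for a backup enzyme assumes that the deletion was mild from the outset. Our data cannot establish this, because a handful of passages can greatly soften an amidase defect without leaving a detectable mutation. That behaviour is documented only qualitatively, in another species, so we will check before committing funds.

1. Remake several independent deletions, retaining small or tacky colonies. Freeze them and score them on plates immediately, counting construction passages.
2. Carry mutants and parent through ten restreaks, banking intermediates.
3. Compare first and last stocks together with little regrowth. Score growth, texture and chaining separately, using gentle light microscopy to capture clumps and the longest chains.
4. Sequence both stages and complement the deletion.

If fresh mutants are severely impaired and then improve, we will report both states with passage numbers and withdraw the argument that another enzyme readily covers the loss. If they are mild throughout, the screen becomes a more reasonable investment, although mildness alone does not prove redundancy and adaptation inside the first colony remains possible.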